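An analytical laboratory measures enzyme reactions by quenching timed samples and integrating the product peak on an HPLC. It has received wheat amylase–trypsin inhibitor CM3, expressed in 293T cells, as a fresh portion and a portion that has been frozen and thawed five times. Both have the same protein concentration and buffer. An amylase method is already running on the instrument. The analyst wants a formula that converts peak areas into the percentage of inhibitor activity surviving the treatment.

Product area initially grows linearly with time, so its blank-corrected slope measures the rate v. With matched buffer giving v₀, inhibition is I = 1 − v/v₀.

Suppose a fraction f of the protein remains fully active and the remainder is inert. For simple inhibition at total concentration c, well above the enzyme concentration, I = fc/(K + fc), where K is the fresh protein's IC50. Half inhibition occurs at c = K/f. Percent activity remaining is therefore 100 × IC50(fresh) / IC50(thawed).

Everything depends on fresh protein inhibiting the chosen enzyme. Otherwise K is effectively infinite and I is zero for every f, however precise the chromatography. This is the risk with both amylase and trypsin for human-cell CM3, as for Pichia-derived 0.19, CM1 and CM3.

Use α-glucosidase, the best-supported target for human-cell CM3. Preincubate it with dilutions of each portion, add p-nitrophenyl-α-D-glucopyranoside near or below Km, and integrate the released p-nitrophenol. Because support is sparse, first verify that fresh CM3 inhibits dose-dependently, that acarbose inhibits, and that mock-purified material does not.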